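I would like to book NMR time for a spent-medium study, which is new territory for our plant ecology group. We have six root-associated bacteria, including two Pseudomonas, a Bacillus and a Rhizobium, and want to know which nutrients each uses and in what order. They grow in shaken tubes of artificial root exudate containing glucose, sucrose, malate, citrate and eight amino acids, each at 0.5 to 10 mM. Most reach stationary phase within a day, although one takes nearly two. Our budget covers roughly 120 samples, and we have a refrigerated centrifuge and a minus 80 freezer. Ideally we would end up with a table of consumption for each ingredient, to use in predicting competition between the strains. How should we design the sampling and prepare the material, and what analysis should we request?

I would run six strains in triplicate at six time points and request quantitative proton NMR. That uses 108 samples, leaving twelve for three starting media, three sterile controls incubated to the end, and six pilot or repeat samples.

Record growth curves first, so you can sample by growth stage. Aim for roughly 10, 25, 50, 75 and 100% of final OD, plus several hours into stationary phase. Early points matter because a preferred nutrient at 0.5 mM disappears quickly. Collect extra times and freeze them, since only analysis costs much. Start washed, medium-adapted cells at OD 0.01, using about 25 mL in 125 mL flasks so sampling doesn't drain the culture. If you need to keep tubes, harvest a separate one each time.

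At each point, record OD and pH, spin 1 mL for five minutes at about 10,000 g and 4 °C, pass the supernatant through a 0.2 micron filter and freeze at minus 80. Rinse filters beforehand, as some shed glycerol. Use phosphate buffer if possible, because MES, MOPS and HEPES give large interfering signals, as does ethanol from stock solutions.

Ask for water-suppressed 1D NOESY spectra, ideally at 600 MHz or above, with phosphate buffer, 10% heavy water and about 0.5 mM DSS as the reference. Confirm the volume needed, usually around 0.6 mL, and that the price includes fitted concentrations. Send fresh and spent medium first to check overlap and detection limits. Poorly resolved amino acids may need HPLC or LC-MS. Request fructose, acetate, gluconate and 2-ketogluconate too, because sucrose can be split outside cells and Pseudomonas often oxidises glucose before uptake, so disappearance need not mean consumption. Do this for all six strains, even those with no annotated glucose dehydrogenase.

For your table, report the fraction of each nutrient removed, its time to half depletion and its removal rate per unit biomass. For glucose, calculate these from the molar sum of glucose, gluconate and 2-ketogluconate, allowing for any glucose released from sucrose. Otherwise a strain can appear to use glucose first while most of that carbon is still in the medium. Keep released products in the table, since they may feed competitors, and test the predictions with a few pairwise cocultures.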